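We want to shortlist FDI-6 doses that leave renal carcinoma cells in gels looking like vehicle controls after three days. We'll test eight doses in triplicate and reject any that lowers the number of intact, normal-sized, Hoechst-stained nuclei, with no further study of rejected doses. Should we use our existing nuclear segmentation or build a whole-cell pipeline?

Your readout depends on a signal that injury can remove, so cells that remain may be scored as gone. Indeed, high-dose FDI-6 can leave about half of cells without a Hoechst-visible nucleus, and a death stain may overlook them. To measure cell loss, you would need whole-cell outlines, with absent and fragmented nuclei scored separately.

However, that confusion matters only when missing cells and missing signal lead to different decisions. Under your rule, a vanished cell, an unstained nucleus and a shattered nucleus all lower the intact count, and all rightly count against the dose. Use your existing segmentation, and shortlist the doses that match vehicle.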